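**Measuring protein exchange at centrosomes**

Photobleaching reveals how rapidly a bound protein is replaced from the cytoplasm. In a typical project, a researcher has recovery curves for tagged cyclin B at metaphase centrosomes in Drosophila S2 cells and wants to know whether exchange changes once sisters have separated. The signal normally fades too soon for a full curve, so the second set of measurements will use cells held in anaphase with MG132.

Adding MG132 at separation seems natural, but S2 cells respond so slowly that cyclin B would disappear anyway, spoiling the recovery curve. Instead, mark many metaphase cells, add 20 µM MG132 and image them about every five minutes for at least an hour, leaving the drug in. Bleach only cells that enter anaphase roughly 30–60 minutes after dosing and retain condensed, separated chromatids. This interval is tentative, so verify it in your own culture. The resulting exchange rates describe an anaphase-like arrest and may differ from those in normal anaphase.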